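A pulldown from a splicing reaction is meant to reveal which RNAs a protein travels with. Add the detergent Empigen, and you might expect only direct or crosslinked contacts to remain. Yet one assembly, the exon junction complex, clamps around RNA so tightly that even an indirectly attached member still brings the RNA down.

Now take an assay that counts tiny membrane vesicles by requiring two surface proteins on one object. You add Tween-20 to break the vesicles and abolish the signal, and it can rise instead, probably because the fragments still carry both proteins. In both cases, a destructive treatment spares the little that the detector needs.

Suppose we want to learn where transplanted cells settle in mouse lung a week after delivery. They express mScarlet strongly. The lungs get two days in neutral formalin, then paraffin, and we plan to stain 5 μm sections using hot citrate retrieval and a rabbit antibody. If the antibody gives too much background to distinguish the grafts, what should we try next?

Why did we want an antibody? We assumed that processing would leave nothing to see, just as with those detergents. Formalin and wax are our treatment, and all our detector needs is some protein that still fluoresces. There is no clamp here, and no gain in signal. Expect dimming. But bright cells have light to spare, so we could spend weeks adjusting a stain for grafts that were visible without it.

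Abundant mScarlet can remain fluorescent in paraffin-embedded lung, so look for it directly. Take a fresh section, since hot citrate may have finished off the old one. Dewax, rehydrate, mount in aqueous antifade with DAPI, and image by widefield beside an ungrafted lung at equal exposure. Labs disagree about how well reporters survive, so include a known positive. Keep adjacent sections for an improved immunostain, to confirm the pattern or resolve a blank.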